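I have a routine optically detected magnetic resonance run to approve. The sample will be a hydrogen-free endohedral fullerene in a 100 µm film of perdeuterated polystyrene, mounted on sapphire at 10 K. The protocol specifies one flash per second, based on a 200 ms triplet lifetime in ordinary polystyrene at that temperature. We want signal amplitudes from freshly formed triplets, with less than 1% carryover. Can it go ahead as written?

The interval is just five lifetimes, and that lifetime comes from a different film. Would the film matter? Loss rates add together. A molecule that is very poor at shedding its own energy can lose a fair part of it through couplings that I would normally ignore.

I have only 5 s⁻¹ in total. In frozen toluene, deuteration can take something over 1 s⁻¹ off the decay of this kind of triplet, probably because C–D vibrations are worse energy acceptors. Polystyrene also surrounds the cage with C–H bonds, so I suspect a similar change, though I can't assume its size in a polymer at 10 K. If the lifetime reached 280 ms, carryover would be nearly 3% instead of 0.7%, and I would be counting old triplets as new ones.

So I won't approve it yet. Having no hydrogens on the chromophore doesn't stop a deuterated host from lengthening its lifetime. I'll pencil in 280 ms, which means 0.75 Hz, and first record the phosphorescence decay of the actual film at 10 K, with flashes 3 s apart and a 2 s window. I'll set the interval to at least 4.6 times the slowest decay constant. Then I'll halve the flash rate, which should change neither the amplitude per shot nor the fitted lifetime.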